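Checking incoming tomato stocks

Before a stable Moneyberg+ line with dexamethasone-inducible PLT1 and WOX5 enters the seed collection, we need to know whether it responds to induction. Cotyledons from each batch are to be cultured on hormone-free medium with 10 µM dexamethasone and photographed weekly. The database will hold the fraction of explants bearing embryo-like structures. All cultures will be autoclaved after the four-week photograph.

With dexamethasone throughout the medium, stable tomato explants make many globular structures that stop short of the cotyledonary stage. That matters when someone needs plants, and the inducer should then be applied locally in alginate beads. Here the cultures are discarded once a response has been recorded. Nothing has to mature, so supplemented medium does the job with less handling.

1. Surface-sterilize the seed and germinate it without inducer, so that all tissue starts untreated. Include a known responsive line if one is available, as it will help reveal faulty medium.
2. Prepare hormone-free Murashige and Skoog agar. Added hormones could provoke growth of their own and confuse the score.
3. Once the autoclaved agar has cooled enough to handle, add dexamethasone to 10 µM to one half and an equal volume of solvent to the other. The second half shows what cutting and culture alone produce.
4. Cut young cotyledons and put one from each seedling on each medium, which matches the groups for age and genotype. Use several plates so that one contamination won't spoil the check.
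5. Keep both sets under the same conditions and photograph them weekly at a fixed magnification, making the images easy to compare.
6. At four weeks, divide the number of explants bearing globular structures by the number plated, separately for each medium. Globular structures count in full because the question is simply whether the tissue responds.
7. If a batch shows nothing, look at the reference line and check transgene induction before rejecting it. A bad inducer stock could also give blank plates.
8. Enter the result as an induction response, since it doesn't measure plant yield, and autoclave the cultures.

Accept a line as responsive when the structures clearly appear with dexamethasone and are absent from its solvent controls.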